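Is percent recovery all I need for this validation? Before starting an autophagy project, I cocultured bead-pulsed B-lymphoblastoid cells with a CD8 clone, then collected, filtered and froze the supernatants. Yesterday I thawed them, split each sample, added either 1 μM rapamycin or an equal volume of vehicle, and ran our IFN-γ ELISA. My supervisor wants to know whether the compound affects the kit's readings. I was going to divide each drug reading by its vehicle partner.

Yes, that is the right calculation. Rapamycin complicates interpretation when living cells encounter it. Treated presenting cells can elicit less IFN-γ even after washing, whether or not the antigen needs processing, and that is when you need a matched minimal-peptide comparison.

You added the compound to filtered supernatant after secretion had finished. Both halves of each sample started with the same cytokine concentration, and no cells remained to be suppressed. A peptide arm would tell you nothing more about the kit.

Convert absorbances to concentrations using your standard curve, making sure they lie within its working range. Average the technical replicates, then calculate recovery as 100 × concentration with rapamycin / concentration with vehicle for each sample. Report the mean and its confidence interval against your lab's preset limits, for which 80–120% is a common choice. Look at low and high concentrations too, since an average can hide a bias at one end.

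If recovery stays within those limits, you can report no meaningful interference at 1 μM. A consistent shift outside them points to interference with the measurement.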